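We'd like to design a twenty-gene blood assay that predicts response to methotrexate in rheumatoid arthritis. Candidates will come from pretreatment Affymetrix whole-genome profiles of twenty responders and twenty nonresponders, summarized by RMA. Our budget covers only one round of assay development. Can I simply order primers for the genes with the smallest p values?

Those p values may reflect technical distortion. RMA can leave intensity-dependent curvature whose correction sometimes removes most genes picked on significance alone.

First graph log2 differences against mean intensity, comparing the response groups and then each patient with the cohort's trimmed mean. If the trends curve, find roughly 5,000 probe sets whose ranks move least across patients. Run a lowess line through those same probe sets on each patient's graph, subtract it from that patient's entire profile, and retest. Order primers from that list, or from the original if nothing curves.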